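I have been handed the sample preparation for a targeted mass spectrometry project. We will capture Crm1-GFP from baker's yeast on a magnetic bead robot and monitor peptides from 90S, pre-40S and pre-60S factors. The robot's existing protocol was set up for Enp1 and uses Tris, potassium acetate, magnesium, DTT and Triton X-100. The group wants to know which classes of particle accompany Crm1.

Reusing the Enp1 buffer is the natural first move, but I could capture Crm1 stripped of every pre-ribosome. I'll instead lyse in 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors and 0.5% NP-40. I'll dilute to 0.2% detergent for binding and wash at that level. Extra Ran is unnecessary. Since support is only qualitative, I'll pilot both complete buffers. Unless pre-40S and pre-60S factors appear, I can't interpret missing 90S peptides.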